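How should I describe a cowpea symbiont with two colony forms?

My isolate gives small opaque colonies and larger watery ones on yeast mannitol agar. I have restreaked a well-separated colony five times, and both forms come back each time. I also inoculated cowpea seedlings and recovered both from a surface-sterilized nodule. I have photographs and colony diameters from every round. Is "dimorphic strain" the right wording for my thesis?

Treat it as a suspected mixture, and break up a colony with detergent before choosing that wording. Two organisms can stick together and found one tidy colony, however often you streak. They can also share a nodule, even when one cannot nodulate.

Suspend one colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. There is no established concentration, so run a dilute series beside a detergent-free control. Use a level both forms survive, because killing one would look like successful purification.

Dilution-plate, incubate for at least a week, and subculture several colonies of each form. Check that each line keeps one appearance and gives matching BOX-PCR fingerprints from three independent cultures. Compare fingerprints between lines, sequence 16S and housekeeping genes, and test each line alone on cowpea beside uninoculated controls.

Stable, genetically distinct lines are separate strains and need fresh measurements. Genetically matched lines that still yield both forms after dispersal support dimorphism. Evidence on which outcome is commoner is thin. For now, write "two colony types, purity unresolved."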